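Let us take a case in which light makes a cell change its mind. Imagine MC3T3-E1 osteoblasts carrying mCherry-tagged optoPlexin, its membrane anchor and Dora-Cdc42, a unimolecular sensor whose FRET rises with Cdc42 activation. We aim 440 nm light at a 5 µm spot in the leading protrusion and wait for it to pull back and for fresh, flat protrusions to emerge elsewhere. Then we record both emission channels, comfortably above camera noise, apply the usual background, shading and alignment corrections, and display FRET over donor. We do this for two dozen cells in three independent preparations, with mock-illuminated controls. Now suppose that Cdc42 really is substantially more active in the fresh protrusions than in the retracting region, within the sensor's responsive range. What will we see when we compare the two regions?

We will see a higher FRET-to-donor ratio in the fresh protrusions than in the retracting region, so on the usual colour scale the new edges will look warm and the withdrawing edge cool.

The reason is that active Cdc42 closes the sensor, which dims the donor and brightens the acceptor. We might wonder whether comparing a thin, flat sheet with a thickened, retracting edge could mislead us. But each sensor molecule carries both fluorophores, so more cytoplasm or more sensor raises both channels together and cancels in the ratio. Thin edges become troublesome when their signal sinks towards the background or the two images are out of register, and here we have ample signal and corrected, aligned images.

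Individual cells will vary, but across two dozen cells from three preparations a substantial difference should stand out, while mock-illuminated cells should generally keep their original leading edge. We will be looking at a cell whose Cdc42 activity is now highest where it is heading next.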